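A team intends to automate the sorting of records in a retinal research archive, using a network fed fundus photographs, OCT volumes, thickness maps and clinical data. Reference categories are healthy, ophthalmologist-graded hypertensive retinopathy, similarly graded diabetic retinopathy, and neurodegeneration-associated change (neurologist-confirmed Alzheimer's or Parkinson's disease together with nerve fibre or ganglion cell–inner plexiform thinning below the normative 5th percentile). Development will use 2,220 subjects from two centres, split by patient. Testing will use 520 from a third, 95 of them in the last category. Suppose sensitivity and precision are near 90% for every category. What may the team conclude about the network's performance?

The test uses patients from a centre that played no part in development, so it is a fair measure of performance on new records. With 95 subjects in the neurodegeneration category, a sensitivity of 90% carries a 95% confidence interval of roughly 82 to 95%.

Retinal thinning helps define that category and is also supplied to the network, which may therefore be doing little more than applying the 5th-percentile threshold. That would matter for a claim to detect Alzheimer's or Parkinson's disease independently, or before thinning appears. Here, however, the job is to file records under existing definitions, and using a defining measurement is a legitimate way to do it, just as using haemorrhages is for diabetic retinopathy. The good precision also shows that few records from other categories are being swept in.

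The team may conclude that the network reproduces the archive's four categories well at an independent centre, finding about nine in ten records in each category and being right in about nine in ten assignments.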